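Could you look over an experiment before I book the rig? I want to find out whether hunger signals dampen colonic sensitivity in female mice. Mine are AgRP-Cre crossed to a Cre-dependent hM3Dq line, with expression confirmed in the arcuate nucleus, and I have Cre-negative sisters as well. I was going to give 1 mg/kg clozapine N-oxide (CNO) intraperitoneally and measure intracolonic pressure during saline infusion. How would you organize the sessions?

Give your planned 1 mg/kg dose and vehicle to both genotypes on separate days, in randomized order. That comparison separates receptor activation from the effects of injection and CNO itself.

You may hear of CNO causing dyspnea or death in female hM3Dq mice. That concern arises with expression throughout the Piezo2 lineage, where lower or intrathecal doses have not helped and expression must be restricted to colonic afferents. Your driver is AgRP-Cre, which targets hypothalamic hunger neurons, so your cross and ordinary dosing are suitable.

Habituate the mice first. At each session, record a baseline, inject, and record again after a fixed delay, such as 30–60 minutes, with routine welfare checks. Remove food from all groups between injection and recording, because activating these neurons drives eating, which could itself alter colonic activity. Leave several days between sessions and score the traces blind.

Calculate each change from baseline and test the genotype-by-treatment interaction, accounting for repeated measurements. On another day, confirm that CNO increases feeding, so that an unchanged pressure response is interpretable.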